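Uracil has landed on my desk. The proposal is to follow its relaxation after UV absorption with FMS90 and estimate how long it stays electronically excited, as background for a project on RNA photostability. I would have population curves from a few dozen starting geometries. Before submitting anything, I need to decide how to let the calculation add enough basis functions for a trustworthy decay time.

I'll grow the basis by lowering csthresh until the curves stop changing, with poptospawn no higher than 0.01. Increasing omax won't converge it, because FMS90 makes that value both the floor for child–parent overlap and the ceiling for overlap with existing functions after back-propagation. In a two-dimensional butatriene cation model, useful spawns are lost and decay slows at either 0.1 or 0.9. Whether full-dimensional uracil would suffer likewise is unknown, but the precaution is cheap. My omax stays around 0.4–0.6, and the first input gets 0.6.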